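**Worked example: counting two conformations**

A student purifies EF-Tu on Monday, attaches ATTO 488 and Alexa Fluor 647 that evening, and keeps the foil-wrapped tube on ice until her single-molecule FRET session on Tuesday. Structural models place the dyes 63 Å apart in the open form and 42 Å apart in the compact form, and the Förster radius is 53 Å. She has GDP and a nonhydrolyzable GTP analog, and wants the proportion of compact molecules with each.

A sample's history determines whether its high-efficiency bursts can be read in the usual way. Labeled EF-Tu that has been through a freeze and thaw may show a spurious population between 0.9 and 1, overlapping the compact state. Each thawed aliquot therefore needs comparison with never-frozen material. The student's protein, however, is a day old and has been stored only on ice. The cause is absent, and she can proceed with the standard measurement.

1. **Predict the peaks.** The relation E = 1/[1 + (R/R₀)⁶] gives about 0.26 for the open form and 0.80 for the compact form.
2. **Equilibrate.** Incubate 0.5–1 µM protein with 10 mM of the chosen nucleotide for two hours at 37 °C. Reading a sample immediately after adding GDP gives too high a compact fraction, possibly because of contaminating GTP.
3. **Dilute and record.** Bring the protein to 50–100 pM in buffer with 1 mM of the same nucleotide and 0.1 mg/mL BSA. Measure the GDP sample first.
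4. **Build the histograms.** Select molecules carrying both dyes and apply the instrument's normal corrections.
5. **Count the populations.** Fit the two peaks and divide the compact area by their combined area. Keep bursts above 0.9, since a peak centered near 0.80 can extend that far.
6. **Check the response.** The GDP sample should be mostly open, and the analog should move the population toward compact.
7. **Replicate.** Collect at least three measurements from two purifications, and report the mean and spread for each nucleotide.

The fitted fractions are her answer. She needs no correction for storage and no replacement batch for Tuesday's session. Subtracting a presumed artifact would only introduce error, by taking away molecules that belong to the compact population.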